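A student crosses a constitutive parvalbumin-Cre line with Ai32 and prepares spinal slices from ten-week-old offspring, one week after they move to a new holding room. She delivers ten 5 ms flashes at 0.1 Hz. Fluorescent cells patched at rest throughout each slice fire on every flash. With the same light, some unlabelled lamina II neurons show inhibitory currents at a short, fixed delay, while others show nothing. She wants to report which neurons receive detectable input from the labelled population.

**Question 1. When can a blank trace in an Ai32 experiment reflect too little time for expression, and does that apply here?**

This happens when recombination is recent, typically in the first week or two after tamoxifen in an inducible line. Cells can be visibly fluorescent while their photocurrent is still too small to trigger a spike, so connected targets appear unconnected. Such experiments call for a wait of roughly three weeks, although that figure comes from only one line. Her driver is constitutive and has been active since development. The week since the room change has no bearing on opsin accumulation, so she needs neither a delay nor an expression time course.

**Question 2. Could the labelled cells be failing to follow her stimulus?**

Some populations do miss spikes during repeated flashes, even with constitutive expression, and performance in another laboratory is no guarantee. However, her own labelled cells fire on every flash, from rest, in the same slices and with the light and rate used for mapping. That settles the matter for this protocol. She can read a blank trace in the ordinary way, as no detectable input from the illuminated population in that slice.

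**Question 3. How should she complete the analysis?**

She should proceed as planned. First, she aligns each neuron's ten sweeps to light onset and identifies currents that exceed baseline noise. Next, she measures their amplitude, latency and variation in latency. She classes responses with short, nearly constant delays as probably monosynaptic, and seeks confirmation by applying tetrodotoxin plus 4-aminopyridine. She need not require responses to follow the fast trains used with electrical stimulation, since that could exclude true connections. Finally, she reports responders out of all neurons tested for each animal, with the usual qualification that slicing cuts some axons.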